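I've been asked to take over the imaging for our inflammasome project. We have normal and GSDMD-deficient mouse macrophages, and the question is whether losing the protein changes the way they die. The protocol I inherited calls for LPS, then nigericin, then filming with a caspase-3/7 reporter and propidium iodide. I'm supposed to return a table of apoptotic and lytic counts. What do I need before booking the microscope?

I need 5 mM ATP as my trigger, because I'm judging shape. Nigericin can make deficient cells look necrotic while their apoptotic caspases are active, probably by upsetting osmotic balance.

Counting reporter-positive cells won't rescue me, since pyroptotic cells light up too. I'll subtract each cell's reporter onset time from its propidium iodide onset time. Shrinking, fragmenting cells with delays clearly beyond the wild-type range go down as apoptotic, and swelling cells with coincident signals as lytic.

Other labs report mixed results, so I'll first try both triggers side by side.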